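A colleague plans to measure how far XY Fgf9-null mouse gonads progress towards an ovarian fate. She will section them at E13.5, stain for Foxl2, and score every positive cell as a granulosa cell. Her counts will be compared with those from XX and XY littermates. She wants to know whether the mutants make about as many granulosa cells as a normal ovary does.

Before scoring the full set, she should find out how many of those cells also carry Pax8. In XY Znrf3-null gonads on C57BL/6J, Pax8-expressing supporting-like cells expand and make extra Foxl2, so they can pass for granulosa cells. That expansion is not established for Fgf9 mutants, but it could make an incomplete conversion look complete, and a small check is worthwhile.

She should run Foxl2/Pax8/Sox9 RNAscope on a few mutant and control gonads of the same stage and strain, confirming that weak Pax8 registers above the negative control. Faint cells must be included, because the most granulosa-like supporting-like cells have the least Pax8. She can then calculate, for each genotype, the share of her intended granulosa cells that carry it. Since Pax8 does not cleanly divide the two types, her figures should be called marker-defined.

If setting those cells aside would leave her comparison with the ovary unchanged, she can keep her plan. If it would alter the answer, she should try co-staining every sample and reporting Foxl2-positive cells with and without Pax8 separately.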